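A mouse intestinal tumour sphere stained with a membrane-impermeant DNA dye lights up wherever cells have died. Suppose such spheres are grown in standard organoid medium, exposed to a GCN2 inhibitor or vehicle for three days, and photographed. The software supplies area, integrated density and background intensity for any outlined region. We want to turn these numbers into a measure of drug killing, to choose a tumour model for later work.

Each pixel records dye plus background, so a region's dead-cell signal is F = integrated density − (area × mean background).

Outer cells consume nutrients diffusing inward. A compact core can therefore need GCN2 without imposed starvation, and F should be calculated separately for core and rim.

Drug killing is then D = F(drug) − F(vehicle). However, organoid media often contain Y-27632, which can prevent this death. D can thus approach zero through either resistance or protection, and replication cannot distinguish them.

Separating the two requires measuring D twice. Form spheres for about three days, wash, and dose for 72 hours with and without Y-27632, each against its own vehicle. Provided withdrawal is harmless and size and compaction match, positive core D only without Y-27632 indicates masking. Cleaved PARP confirms apoptosis.

If both values remain near zero, consider Trp53, the mouse TP53 gene, whose function appears necessary. Genotype it and include responsive wild-type spheres. Also test whether the compound blocks starvation-induced ATF4. Under glutamine restriction, labs disagree even on the sign of D, making that condition exploratory.

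This reasoning rests on sparse human evidence amid mixed findings, so verify it in your mouse cultures.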